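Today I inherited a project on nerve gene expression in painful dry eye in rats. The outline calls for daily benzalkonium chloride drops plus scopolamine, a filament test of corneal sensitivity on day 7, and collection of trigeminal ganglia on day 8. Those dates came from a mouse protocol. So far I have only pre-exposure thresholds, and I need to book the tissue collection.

I can collect ganglia only once, so I need to know what state the cornea is in that day. Guinea pigs on 0.2% benzalkonium chloride plus scopolamine are injured and nearly insensitive around day 10, yet hypersensitive by day 21 without any dosing change. If rats behave similarly, day 8 could give me an acute injury profile that I would mislabel as dry eye pain.

I cannot simply borrow day 21 either. That timing rests on limited guinea pig evidence, and the crossover is unmapped.

I will therefore pilot our regimen for at least three weeks, with saline controls, veterinary oversight and agreed humane endpoints. Twice weekly I will count blinks, examine the eyes by slit lamp, and shorten the filament from 60 mm in 5 mm steps until two of three touches elicit blinking. I will also follow tears and staining. Early numbness alone will not end the pilot.

I will book collection for when sensitivity exceeds controls, dryness persists, and any edema or ulcers have largely resolved, keeping induction going until then.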